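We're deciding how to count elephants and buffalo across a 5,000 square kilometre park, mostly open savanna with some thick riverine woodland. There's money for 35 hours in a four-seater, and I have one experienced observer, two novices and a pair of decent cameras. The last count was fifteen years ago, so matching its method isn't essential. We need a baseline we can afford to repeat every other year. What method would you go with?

I'd fly a stratified systematic strip survey, photographing herds to check the counts. It's the standard savanna method, easier for novices than distance sampling, and repeatable with a different crew. A total count at 1 km spacing would use about 30 hours before turns or ferrying.

Fly in the dry season, early and late in the day, at 300 to 350 feet and about 170 km/h, with a radar or laser altimeter. Use a high-wing plane and mark a 150 m strip on each side with rods on the struts, calibrated over measured ground markers. Run parallel lines across the rivers from a random start. Spacing them 2.5 km apart gives 12% coverage in about 12 hours, and halving that over the best fifth of the park adds two or three. Allow five hours for training, calibration and reconnaissance, and eight for turns and ferrying, leaving about seven for large herds and contingencies.

Put your experienced observer and the better novice in the back, with the other recording up front. Mount a camera on each side covering the strip, synchronise the clocks with the GPS, and photograph every group over ten. Keep sessions under three hours, and analyse with Jolly's method II. The CITES MIKE aerial survey standards make a good protocol.

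Buffalo will give wide confidence limits because so many are in a few herds. If their range is compact, search it completely as a separate block and photograph each herd. Treat the riverine woodland figure as a minimum, and add dung counts if many elephants stay under canopy. Continuous oblique photography every two seconds is the better choice if neither novice counts reliably in training, provided someone can review tens of thousands of images.

Expect successive surveys to reveal only large changes, and keep the same lines, month and settings. Before flying, drill the novices on aerial herd photographs, which costs no airtime.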